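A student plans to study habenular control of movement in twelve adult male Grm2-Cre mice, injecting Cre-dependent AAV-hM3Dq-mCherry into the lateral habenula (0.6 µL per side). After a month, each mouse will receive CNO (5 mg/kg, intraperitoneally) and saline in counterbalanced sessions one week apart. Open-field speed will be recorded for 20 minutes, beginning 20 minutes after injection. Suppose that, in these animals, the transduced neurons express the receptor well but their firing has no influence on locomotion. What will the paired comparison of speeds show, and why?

The obvious expectation is similar speeds after CNO and saline. CNO will excite the transduced neurons, but their firing does not affect locomotion, and counterbalancing spreads habituation to the arena evenly across treatments.

What could undo this is conversion of CNO to clozapine, which can slow mice without any designer receptor. Saline sessions would not control for that, so the question is whether enough forms. Only a small fraction is converted. As a rough estimate, 5 mg/kg CNO gives exposure comparable to a few tenths of a mg/kg of clozapine or less, whereas clear sedation generally takes around 1 mg/kg or more. That margin is modest, so slight slowing cannot be excluded, and attributing any positive result to the habenula would require CNO-treated mice lacking the receptor. However, marked slowing is unlikely at this dose in a recording that ends 40 minutes after injection.

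The straightforward expectation is therefore the likeliest outcome: the mean paired difference should be close to zero, with no convincing effect of CNO on speed.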